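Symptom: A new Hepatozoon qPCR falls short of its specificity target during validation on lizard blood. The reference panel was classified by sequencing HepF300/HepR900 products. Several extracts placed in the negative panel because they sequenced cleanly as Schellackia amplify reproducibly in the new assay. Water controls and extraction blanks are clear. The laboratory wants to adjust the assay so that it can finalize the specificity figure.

Likely cause: The negative panel may contain true positives. The reference primers prefer eimeriorinid templates such as Schellackia in mixed infections, so a tidy sequence never established that Hepatozoon was absent. Tightening the qPCR until these samples turn negative could sacrifice real sensitivity.

Remedy:

1. Leave the assay settings alone, and withdraw all eimeriorinid-read extracts from the negative panel, including those that did not amplify by qPCR.
2. Classify them with a separate hemogregarine-specific PCR, such as HEMO. The assay under validation cannot serve as its own reference.
3. Examine any matching smears. Gamonts confirm hemogregarine infection, although their absence cannot clear a sample.
4. Compare the qPCR melt peaks with your own controls and sequence the disputed products. Two peaks may indicate both parasites, while a product containing only Schellackia points to real cross-reaction.
5. Return only extracts that test negative independently, then recalculate specificity as true negatives divided by all reference negatives.

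Caution: This primer preference is sparsely documented and has not been quantified. Run defined template mixtures through both assays to see how yours behave.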